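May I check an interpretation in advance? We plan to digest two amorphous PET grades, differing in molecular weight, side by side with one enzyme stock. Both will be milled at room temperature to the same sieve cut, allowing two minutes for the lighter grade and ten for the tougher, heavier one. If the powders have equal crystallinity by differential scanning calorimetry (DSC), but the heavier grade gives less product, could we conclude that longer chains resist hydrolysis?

Differences in enzyme activity would normally be the first suspect, but a shared stock used side by side removes that doubt.

I'd hesitate because the samples receive unequal mechanical treatment, and are then called comparable on crystal content alone. Such treatment can tie down chains that remain disordered, so two solids with matching crystallinity need not be equally accessible to a catalyst.

Your heavier grade spends five times as long in the mill, probably accumulating more frictional heat. Any resulting resistance would push its yield down, just as your hypothesis predicts, and you could credit chain length with an effect of preparation. The result alone wouldn't separate the two.

Milling can shift PET from its mobile amorphous fraction into a less degradable rigid amorphous fraction without raising crystallinity, so compare each powder with its own unground pellets on both counts. Use triplicate first-heating DSC scans, and measure the height of the heat-capacity step at the glass transition, keeping relaxation peaks out of the baselines. Divide by 0.405 J/(g·K) for the mobile fraction; the rigid fraction is one minus that and the crystallinity. Since DSC averages whole particles and can miss surface damage, also pre-freeze both grades in liquid nitrogen and mill them cold. Interpret the digestion only once each powder matches its pellets in all three fractions.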